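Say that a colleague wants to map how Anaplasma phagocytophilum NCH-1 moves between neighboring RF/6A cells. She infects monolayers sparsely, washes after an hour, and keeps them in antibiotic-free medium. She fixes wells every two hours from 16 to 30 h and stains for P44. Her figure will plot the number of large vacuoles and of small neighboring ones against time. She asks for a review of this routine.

Her readout is the movement of bacteria between cells, and no count becomes an input titer. That makes antibiotic-free medium the right choice. Vacuoles in these cultures begin emptying at about 18 h and seed new ones nearby, which spoils a next-day titration unless chloramphenicol goes in at 16 h. Here those same events are the subject of the experiment, and the drug would suppress them. She should run the time course as designed and plot the loss of large vacuoles alongside the appearance of small ones.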